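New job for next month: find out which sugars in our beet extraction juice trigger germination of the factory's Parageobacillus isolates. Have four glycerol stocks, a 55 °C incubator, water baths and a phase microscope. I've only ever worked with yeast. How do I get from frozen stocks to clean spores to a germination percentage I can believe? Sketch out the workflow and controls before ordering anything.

I'll take one isolate through first, allowing two weeks. Streak on tryptic soy agar overnight at 55 °C, grow a colony in prewarmed broth, then spread on thick nutrient agar plates with about 10 mg/L manganese sulfate. Incubate loosely boxed and check daily for phase-bright spores, expecting three to seven days.

Scrape into cold sterile water and wash five to eight times over several days (4,000 × g, 20 minutes), aiming for 95% free spores. Store at 4 °C. I'll avoid ethanol: it can activate these spores by itself, but following it with heat activation can almost abolish their response to sugars, so use only one.

Compare unheated spores with 15 and 30 minutes at 100 °C, cooled on ice, to choose an activation. Then test sucrose, glucose, fructose and raffinose at 10 mM (100 mM if the response is weak) in phosphate buffer, pH 7, at 55 °C and OD600 around 0.5. Filter-sterilise the sugars, since autoclaving can degrade them. Controls are buffer alone, rich broth, filtered juice and the sugar mixture. If only juice and broth work, try adding amino acids.

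Photograph on agarose pads at 0, 30, 60, 120 and 240 minutes, stopping once rods grow out. Score 200 spores per coded sample, counting phase-dark and grey as germinated, and report against buffer for three independent crops.

Before ordering media, manganese, sugars, filters and agarose, I need to confirm centrifuge access and a 100x oil phase objective.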